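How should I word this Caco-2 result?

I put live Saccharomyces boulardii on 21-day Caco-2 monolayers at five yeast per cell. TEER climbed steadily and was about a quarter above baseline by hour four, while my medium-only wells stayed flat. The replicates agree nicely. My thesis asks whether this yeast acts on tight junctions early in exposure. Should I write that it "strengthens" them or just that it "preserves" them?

People usually read higher TEER as tighter junctions, but harmless and damaging yeasts alike raise it for roughly six hours, possibly by covering the surface. Junctions can be loosening underneath, so neither word is justified. Write that resistance rose and junction status is undetermined.

To decide, repeat with 1 mg/mL apical Lucifer Yellow alongside the yeast, reading basal fluorescence hourly from time zero through at least hour seven. Divide the treated increase by the control increase. Ratios reliably below one support tightening, and those above indicate leakage. TEER remains suitable for sterile filtrates.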